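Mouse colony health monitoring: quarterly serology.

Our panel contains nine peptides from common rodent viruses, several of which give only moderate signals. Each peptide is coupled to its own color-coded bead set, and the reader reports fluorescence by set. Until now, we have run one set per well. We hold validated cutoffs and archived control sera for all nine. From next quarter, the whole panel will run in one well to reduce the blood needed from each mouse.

Combining peptides can cost sensitivity when they share one coated surface, probably because antibodies find fewer identical neighbors to grip with both arms. Here every bead carries a single peptide, so its spacing is unchanged and that penalty should not apply. Combine the sets as usual.

1. Keep all nine peptides, including the moderate ones, because adding a bead set does not dilute the coating on another.
2. Couple and block the sets separately before combining them, so each color continues to identify one antigen.
3. Use the established bead count per set, serum dilution and detection reagent, so readings remain comparable.
4. Subtract each serum's signal on no-peptide control beads, because background differs among animals.
5. Run the archived controls once in both formats, including weak positives. Experience with combined assays differs between labs, and this routine check confirms that our cutoffs transfer.
6. Score each set against its own confirmed cutoff and report as before, because each remains a separate measurement.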